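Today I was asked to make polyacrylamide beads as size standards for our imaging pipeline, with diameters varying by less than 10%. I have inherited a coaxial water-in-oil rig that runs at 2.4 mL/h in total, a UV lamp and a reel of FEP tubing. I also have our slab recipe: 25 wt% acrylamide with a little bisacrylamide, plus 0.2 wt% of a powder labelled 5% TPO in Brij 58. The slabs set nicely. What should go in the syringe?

First I must find the least powder that gels reliably. I will run photorheology at 0.1, 0.01 and 0.001 wt%, going lower if that still sets. For 0.001 wt%, I need 10 mg of powder in 10 g of water, then 10 mg of this per gram of precursor.

Copying the slab recipe would put 0.19 wt% surfactant in my syringe. A slab has no drops to pinch off, but at my nozzle the reduced interfacial tension could produce a jet and beads of every size.

The cure will have to come from monomer and time, so I am staying at 25 wt%. I want 20 minutes under the lamp, or ten film gel times if that is longer. Twenty minutes at 2.4 mL/h means 0.8 mL of lit tubing.

These starting values belong to N-acryloyl glycine, so I need to verify them for acrylamide with FTIR and about 100 diameters measured in oil. Debris would send me to a longer coil. Tiny, uneven beads would send me to less powder or slower flow.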